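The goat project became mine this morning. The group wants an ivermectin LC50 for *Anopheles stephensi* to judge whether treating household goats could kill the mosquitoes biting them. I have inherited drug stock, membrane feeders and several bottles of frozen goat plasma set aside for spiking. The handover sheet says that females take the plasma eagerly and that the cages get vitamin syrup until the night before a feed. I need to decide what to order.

I need fresh whole goat blood to spike. At equal concentrations, plasma makes ivermectin less lethal to *An. dirus* but more lethal to *An. minimus*, so I can't even guess the direction for *An. stephensi*. Eager feeding doesn't settle it.

I'll also restrict vitamins to the first 48 hours after emergence, using 5% syrup with 5% sucrose, then give 10% sucrose. That seems to help controls survive while avoiding most of the LC50 inflation that longer supplementation can cause. The evidence comes from other species, so I'll check against sucrose-only siblings.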